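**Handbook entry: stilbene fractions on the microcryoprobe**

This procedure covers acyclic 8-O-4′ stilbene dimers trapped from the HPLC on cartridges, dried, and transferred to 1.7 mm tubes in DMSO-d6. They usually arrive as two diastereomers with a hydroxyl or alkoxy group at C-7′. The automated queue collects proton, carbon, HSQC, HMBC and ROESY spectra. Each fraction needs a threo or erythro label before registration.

1. Disregard J(7′,8′) and ROE here. Neither separates the isomers in DMSO-d6, even for ethers, and both alcohols give just over 6 Hz.
2. Locate C-7′ and C-8′ by HSQC and HMBC, because their order reverses between alcohols and ethers.
3. Compare the pair under identical conditions, because differences are small. Provisionally label as threo the isomer with both carbons about 0.5–1 ppm higher.
4. Rerun both in acetone-d6, where alcohol couplings separate to about 7.0 Hz (threo) and 5.8 Hz (erythro). This check is untested for ethers. Keep conflicting assignments tentative.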